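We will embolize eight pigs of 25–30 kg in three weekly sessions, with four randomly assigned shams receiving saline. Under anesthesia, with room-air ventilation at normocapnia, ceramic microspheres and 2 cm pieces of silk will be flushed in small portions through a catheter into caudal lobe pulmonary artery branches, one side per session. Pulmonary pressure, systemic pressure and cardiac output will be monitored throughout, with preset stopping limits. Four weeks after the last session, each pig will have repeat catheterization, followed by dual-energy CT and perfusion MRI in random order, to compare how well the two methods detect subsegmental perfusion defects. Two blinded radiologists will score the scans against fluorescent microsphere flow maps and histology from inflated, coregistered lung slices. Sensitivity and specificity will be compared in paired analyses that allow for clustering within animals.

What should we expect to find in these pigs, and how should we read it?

I would expect persistent caudal perfusion defects with little or no resting pulmonary hypertension. Pigs clear fresh clot readily, but cannot dissolve ceramic or silk, so disappearing lesions are an unlikely problem. The untouched lung has ample vascular reserve and is still growing, which means near-normal pressures would not indicate a failed model. Random scan order should spread the effects of accumulating atelectasis across both methods, and the shams and histology will help identify defects unrelated to emboli.

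The larger risk comes from what four to six weeks allow the obstructed lung to do. Tissue deprived of pulmonary flow recruits bronchial arteries, and inflammation around silk may encourage this. Just after embolization, a blocked territory would receive almost no contrast, whereas by imaging day it may fill a few seconds late from the aorta. Time-resolved MRI can separate that filling from the pulmonary first pass. Dual-energy CT usually records iodine at one moment, so a slightly late acquisition or long bolus could make the same territory look perfused.

Fluorescent microspheres given into the right heart lodge in the lung before reaching the bronchial circulation, so the reference would still show a defect. MRI could then appear more sensitive because its timing matches the reference more closely. I am fairly confident that collaterals will develop, but much less sure that they will hide subsegmental defects. Neither blinding nor allowing for clustering would remove such a bias.

I would proceed, fixing both readouts to the pulmonary first pass: trigger CT from the pulmonary trunk with a short bolus, and score MRI frames from before systemic filling. Add a second dual-energy acquisition about twenty seconds later, read after the primary scoring. A territory with low microsphere flow that enhances late should be read as obstructed and probably collateral-fed, and an MRI advantage confined to such territories as more likely a matter of contrast timing than of resolving small defects.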